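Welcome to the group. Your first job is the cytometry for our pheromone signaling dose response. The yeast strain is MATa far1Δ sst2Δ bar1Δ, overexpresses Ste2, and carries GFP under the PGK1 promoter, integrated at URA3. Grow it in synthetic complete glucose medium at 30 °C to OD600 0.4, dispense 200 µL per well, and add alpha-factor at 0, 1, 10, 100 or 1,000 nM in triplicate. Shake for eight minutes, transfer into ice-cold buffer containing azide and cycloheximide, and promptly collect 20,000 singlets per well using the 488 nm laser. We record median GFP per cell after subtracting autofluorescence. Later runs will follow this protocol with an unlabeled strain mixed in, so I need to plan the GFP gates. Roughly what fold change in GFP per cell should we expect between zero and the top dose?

My first instinct is to expect a large response, because this strain is very sensitive to pheromone. Losing Bar1 prevents alpha-factor degradation, losing Sst2 prolongs G protein signaling, and 1,000 nM should saturate the pathway. But the GFP is driven by PGK1, a strong glycolytic promoter that is effectively constitutive in glucose. It is not a mating reporter like FUS1, and integration at URA3 gives me no reason to think otherwise.

Could the amount of GFP change indirectly? Eight minutes is very short for transcription, translation and chromophore maturation to add much to a large existing pool. Ordinary GFP is also stable, so even shutting off the promoter would barely register. Cycloheximide stops further synthesis, and any maturation after the quench should be similar across doses.

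I next wonder about cell size, since fluorescence per cell follows it. Shmoo formation takes much longer than eight minutes, and far1Δ removes the usual cell cycle arrest anyway. Induced agglutination should also have little time to develop, and I am collecting singlets.

That leaves a change in the brightness of existing GFP, which could be fast. GFP excited at 488 nm dims when the cytosol acidifies, so I should consider pH. However, these cells are growing exponentially with ample glucose, and I have no good basis for predicting a large pheromone-dependent pH shift that survives transfer into cold azide buffer. The quench itself could alter brightness, but every well receives it and is read promptly, so that should affect the absolute signal and largely cancel in the ratio. Autofluorescence subtraction should not destabilize the ratio either, since PGK1-driven GFP is typically far above background.

For the later mixtures, this makes GFP a useful marker of strain identity. Unlabeled cells would shift the median of the whole sample, but should leave the median within the positive gate alone.

I expect about 1.0-fold between zero and 1,000 nM, with ordinary well scatter of perhaps 5 to 10%, and I am highly confident there will be no meaningful induction. I would use one fixed GFP gate, between the unlabeled and labeled populations, at every dose.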